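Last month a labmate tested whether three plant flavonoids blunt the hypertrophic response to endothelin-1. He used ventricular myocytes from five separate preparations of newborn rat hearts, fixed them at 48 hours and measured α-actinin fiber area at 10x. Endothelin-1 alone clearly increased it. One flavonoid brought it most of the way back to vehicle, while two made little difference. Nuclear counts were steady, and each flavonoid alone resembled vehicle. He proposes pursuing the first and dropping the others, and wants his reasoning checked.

Compare each flavonoid plus endothelin-1 directly with endothelin-1 alone, within the same cell preparation. That paired contrast answers his question, and fiber area is a suitable measurement for it.

The readout would be doubtful in flat cultures of human iPSC-derived cardiomyocytes. There, hypertrophic genes can rise while fiber area stays level or falls, and moderate responses can escape proBNP staining too, so NPPA and NPPB transcripts have to decide each call. His cells came from newborn rats, in which fiber area moves with the gene response, and his agonist produced the expected increase. He can finish the analysis with the images he has.

First, he should confirm that exposure and segmentation settings were constant within each experiment, and inspect a few masks with the treatment labels hidden. This guards against debris or poor focus being scored as a change in fibers.

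Second, he should express fiber area per cell and average the replicate wells, leaving one value for each condition in each preparation. His sample size is five, however many cells he photographed.

Third, he should take the logarithm of the ratio of combined treatment to endothelin-1 alone for each preparation. The mean and its 95% confidence interval, converted back to ratios, describe each flavonoid's effect. A repeated-measures analysis of log areas with Dunnett's test handles the three comparisons against one control.

Fourth, he should show the nuclear counts and flavonoid-only wells beside the main result. They argue against cell loss or general shrinkage as the explanation.

If the first flavonoid's interval lies below one, he should pursue it. He can drop the other two at these doses if their intervals exclude a reduction large enough to interest him, and otherwise repeat them. With those routine checks, his proposal is sound.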